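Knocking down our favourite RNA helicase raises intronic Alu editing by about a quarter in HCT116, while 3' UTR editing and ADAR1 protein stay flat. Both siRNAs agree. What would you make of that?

My best bet is that the knockdown changes nuclear RNA processing, so that Alu-containing introns persist longer or make up a different share of the reads. Agreement between siRNAs makes an off-target effect unlikely, and flat 3' UTR editing argues against general ADAR1 activation.

I'd consider these explanations, in order:

- The intron mix has changed. More reads from highly edited introns will raise a pooled index. Recalculate using Alus covered in all samples, with fixed weights, and see whether the increase survives.
- Splicing or intron decay has slowed, giving ADAR more time. Editing gains should then track intron retention or abundance, and a 4sU labelling time course can test the kinetics.
- The helicase normally unwinds Alu duplexes or competes with ADAR1 for them. This predicts gains at the same sites without more intronic RNA, especially in nearby inverted pairs. Look for binding there in CLIP data, checking ENCODE first.
- ADAR2 activity has risen. It is nuclear and can edit many intronic Alus, but contributes little in some lines, so check its expression and FLNA editing in your cells. If either rises, test whether co-depleting ADAR2 removes the gain.

The quickest discriminator is to plot each intron's editing change against its coverage change, normalised to the host gene's exons. If editing rises where coverage is flat, confirm five to ten regions by amplicon sequencing of DNase-treated RNA, including no-RT controls because genomic DNA dilutes intronic editing. Then rescue with siRNA-resistant wild-type and ATPase-dead helicase to see whether its catalytic activity matters.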